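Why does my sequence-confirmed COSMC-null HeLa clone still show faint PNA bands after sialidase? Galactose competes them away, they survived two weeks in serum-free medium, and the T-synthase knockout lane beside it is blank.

Your clone is probably still making a little real core 1. Cosmc is the chaperone for T-synthase, so the enzyme is still translated in your cells, and COSMC2, a close homolog once presumed to be a pseudogene, appears to act as an inefficient backup. Galactose competition shows that the binding is carbohydrate-dependent, two weeks without serum excludes bovine glycoproteins, and the blank T-synthase knockout lane ties the signal to that enzyme, assuming equal loading and sialidase treatment.

The activity could have three sources, likeliest first:

1. Some T-synthase matures without Cosmc, probably helped by COSMC2, though that depends on your HeLa cells expressing it. Every cell would be weakly positive, and recloning would change nothing. The fix is to knock out C1GALT1.
2. Your allele retains some function. COSMC has a single coding exon, so frameshifted transcripts generally escape nonsense-mediated decay, and a downstream start or late truncation could leave partly active protein. Check where your edit falls, and delete the coding region with two guides if it looks suspect.
3. A few cells have intact COSMC. Sanger sequencing easily misses a few percent, which would look like a faint parental lane on a blot. Recloning fixes this.

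I'd run flow cytometry first, since a blot averages over all the cells. Stain sialidase-treated parental, COSMC-null and T-synthase knockout cells with PNA and VVA, starting at about 5 µg/mL, and collect at least 50,000 events. A small PNA-bright, VVA-negative population means contamination, while a slight shift of the whole peak points to the first two causes. If you need to separate those, knock out COSMC2 in your clone, using guides and genotyping primers that distinguish the two genes. Loss of the bands implicates COSMC2. If they remain, test the allele, since signal that survives a full COSMC deletion is Cosmc-independent. Should flow be ambiguous, O-glycan mass spectrometry on serum-free cells can confirm the structure. A T-synthase activity assay may miss a level this low.

If you only need Tn-rich cells and the population is uniform, carry on and describe core 1 as strongly reduced. If you need it absent, use the T-synthase knockout you already have. Before deciding, run a parental dilution series from 1% to 25% beside the clone, because long exposures can make a trace look substantial.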